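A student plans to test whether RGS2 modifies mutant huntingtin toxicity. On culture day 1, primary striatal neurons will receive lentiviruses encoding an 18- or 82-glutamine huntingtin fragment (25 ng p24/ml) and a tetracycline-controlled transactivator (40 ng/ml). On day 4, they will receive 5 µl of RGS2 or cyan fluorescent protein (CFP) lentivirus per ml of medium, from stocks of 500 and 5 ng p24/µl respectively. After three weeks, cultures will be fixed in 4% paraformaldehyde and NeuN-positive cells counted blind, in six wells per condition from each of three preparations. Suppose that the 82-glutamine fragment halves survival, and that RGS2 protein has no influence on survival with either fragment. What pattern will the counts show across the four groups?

The p24 capsid protein measures the amount of lentiviral material in a stock, so the dose is the volume added multiplied by its p24 concentration. Primary neurons tolerate modest doses, but very large ones can kill them through the burden of particles, envelope protein and impurities concentrated with the virus, whatever gene is carried. A CFP vector controls for this only when it is given at a comparable dose.

Here the volumes match, but the doses do not. The CFP cultures receive 5 × 5 = 25 ng p24/ml, whereas the RGS2 cultures receive 5 × 500 = 2,500 ng/ml, a hundred times more. Including the 65 ng/ml given on day 1, the totals are 90 and 2,565 ng/ml. At roughly ten million particles per nanogram of p24, the RGS2 dose amounts to tens of thousands of physical particles per neuron at ordinary plating densities. That is likely to cause substantial toxicity over three weeks, and only the RGS2 groups bear it. Blind counting and replication cannot remove this bias.

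Taking the 18-glutamine plus CFP group as 100%, the 82-glutamine plus CFP group will be near 50%. Although RGS2 protein does nothing to survival, the 18-glutamine plus RGS2 group will probably fall well below 100%, and the 82-glutamine plus RGS2 group well below 50%, making it the lowest. The size of the extra loss cannot be predicted from p24 alone. If the viral load killed half the neurons, for illustration, the four counts would be about 100, 50, 50 and 25, while severe toxicity could leave both RGS2 groups nearly empty.

RGS2 will therefore appear to harm neurons with either fragment, and could be mistaken for an enhancer of huntingtin toxicity. The student should dilute the RGS2 stock a hundredfold so that both vectors are given at 25 ng/ml, when the expected counts become 100, 50, 100 and 50.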